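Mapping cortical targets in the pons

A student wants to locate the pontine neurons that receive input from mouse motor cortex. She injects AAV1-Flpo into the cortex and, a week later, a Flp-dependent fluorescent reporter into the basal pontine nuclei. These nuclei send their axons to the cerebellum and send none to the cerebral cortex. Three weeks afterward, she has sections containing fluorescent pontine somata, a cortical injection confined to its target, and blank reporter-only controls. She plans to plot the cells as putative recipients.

Her plan is sound. The direction of AAV1 transport comes into question when the labeled region projects back to the injection site, because the virus can enter terminals and travel retrogradely as well as cross synapses anterogradely. The striatum and external globus pallidus are such a pair. There, one compares the distribution of labeled cells with those of incoming boutons and of cells filled by a conventional retrograde tracer.

Pontine neurons have no terminals in the cortex through which to take up virus. The retrograde route is absent, and extra animals for that comparison would settle nothing.

She should proceed as usual, outlining the reporter injection, counting fluorescent somata in regularly spaced sections, registering their positions to an atlas and summarizing by mouse. The word "putative" should stay, since proving input to an individual cell takes optogenetic recording. Laboratories have had mixed success with transsynaptic AAV1 labeling, so she should check in her existing sections that it is consistent across mice, and avoid treating unlabeled cells as unconnected.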